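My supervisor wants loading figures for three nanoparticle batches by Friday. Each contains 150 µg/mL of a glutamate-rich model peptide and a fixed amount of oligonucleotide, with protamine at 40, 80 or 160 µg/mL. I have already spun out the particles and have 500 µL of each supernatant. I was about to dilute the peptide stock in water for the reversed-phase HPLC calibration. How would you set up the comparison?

Give every vial 75 µg/mL of added protamine before injecting. When little is present, acidic peptides can leave a residue in the system that comes out with the next sample, sometimes despite a harsher gradient. Your calibrants and lowest-protamine batch are most exposed, so both the loadings and the differences between batches could be wrong.

Start by preparing at least four calibrant levels, each twice from scratch. To 190 µL portions of these and of all three supernatants, add 10 µL of 1.5 mg/mL protamine. Continue only if nothing precipitates and the two compounds elute apart.

Next, validate the amount, which is only a lightly supported starting point. Put a protamine-only blank after your strongest calibrant, both with and without the addition. Peptide should be negligible in the blank following the treated calibrant. Confirm constant area from 75 to about 230 µg/mL protamine, your maximum possible total. Increase the addition if either check fails, and verify recovery in one supernatant.

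Finally, run calibrants at both ends, using their original concentrations. Percent loading is 100 × (1 − free peptide in µg/mL ÷ 150).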